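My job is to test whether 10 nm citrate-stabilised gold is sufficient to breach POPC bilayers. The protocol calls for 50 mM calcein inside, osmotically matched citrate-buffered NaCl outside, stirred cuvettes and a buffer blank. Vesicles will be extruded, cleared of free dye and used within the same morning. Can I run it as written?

Leaky old vesicles would be most people's worry, but mine will be fresh. What catches my eye is a concentrated solute common to every cuvette. Anything that abundant can change how the other components interact. In native mass spectrometry, buffer ions can open up a disordered protein by screening attractions between its oppositely charged parts, so the shape recorded depends on the solution chosen.

My equivalent is NaCl. That analogy gives no direction, but the behaviour of this gold is known: it releases dye quickly in 100 mM NaCl, whereas in low salt it binds and bends bilayers with negligible leakage. Ions may stiffen the membrane, though that is unproven. I would call gold sufficient when it has a partner.

So the protocol needs a second medium, since a quiet salt-only blank cannot reveal a joint effect. I'll collect the vesicles in buffered sucrose and compare sucrose with NaCl at equal pH, osmolarity and particle-to-lipid ratio. Each gets its own blank and Triton maximum. Unless gold also releases dye in sucrose, I'll describe any leakage as salt-dependent.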